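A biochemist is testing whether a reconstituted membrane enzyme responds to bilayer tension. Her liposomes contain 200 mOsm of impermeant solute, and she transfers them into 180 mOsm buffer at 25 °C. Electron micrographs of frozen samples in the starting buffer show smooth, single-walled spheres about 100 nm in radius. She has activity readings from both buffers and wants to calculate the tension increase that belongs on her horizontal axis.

Use the ordinary elastic calculation, balancing osmotic pressure against stretching of the bilayer.

That calculation fails when a surface holds spare area. In folded cells such as neutrophils, mild swelling can apparently draw out membrane at steady tension, so neither a size increase nor a functional response proves that tension changed. The cellular evidence is mixed across laboratories, and you should check any cell type by measuring tether force before and after swelling. These liposomes are already smooth spheres, so added volume requires stretching, and the derivation can proceed.

1. Start with geometry. Since A/A₀ = (V/V₀)^(2/3), a small fractional area increase ε accompanies a fractional volume increase of 1.5ε.

2. Account for the water that enters. The internal osmolarity falls from c₀ to approximately c₀(1 − 1.5ε).

3. Write the remaining pressure difference as P = RΘ(Δc − 1.5c₀ε). Here R is the gas constant, Θ is absolute temperature, and Δc is the imposed osmolarity difference.

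4. Relate pressure to tension T through Laplace's law, P = 2T/r, where r is the radius. For an initially unstressed bilayer with stretching modulus K, T = Kε. This is the step that requires the absence of folds.

5. Equate the two pressures and solve, obtaining T = KRΘΔc/(2K/r + 1.5RΘc₀).

6. Insert SI values. With a typical K of 0.24 N/m, RΘ of 2,480 J/mol, Δc of 20 mol/m³, c₀ of 200 mol/m³ and r of 10⁻⁷ m, the tension is about 2 mN/m. The strain is just under 1%, consistent with the small-strain approximation.

She should use the modulus for her own lipids, allow for the spread of radii, and confirm that a trapped dye stays inside. She can then plot activity against the calculated tension as intended.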